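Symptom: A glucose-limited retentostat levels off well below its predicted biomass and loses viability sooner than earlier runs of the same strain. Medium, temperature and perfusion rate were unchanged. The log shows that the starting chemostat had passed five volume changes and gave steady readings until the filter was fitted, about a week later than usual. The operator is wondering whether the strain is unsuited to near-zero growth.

Check chemostat duration, along with leaks and feed errors, before blaming the strain. Five volume changes indicate medium washout, but cells kept longer may adapt differently, even with few added generations. In recombinant Komagataella phaffii near 0.025 h⁻¹, such a delay can roughly double maintenance, halving the plateau, and reduce viability. Analyze this run separately. Under similar conditions, switch every culture at about seven volume changes (dilution rate × hours) once it is steady, and postpone inoculation if equipment is unavailable. Evidence is sparse, so establish your own window with replicates at two or more durations.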